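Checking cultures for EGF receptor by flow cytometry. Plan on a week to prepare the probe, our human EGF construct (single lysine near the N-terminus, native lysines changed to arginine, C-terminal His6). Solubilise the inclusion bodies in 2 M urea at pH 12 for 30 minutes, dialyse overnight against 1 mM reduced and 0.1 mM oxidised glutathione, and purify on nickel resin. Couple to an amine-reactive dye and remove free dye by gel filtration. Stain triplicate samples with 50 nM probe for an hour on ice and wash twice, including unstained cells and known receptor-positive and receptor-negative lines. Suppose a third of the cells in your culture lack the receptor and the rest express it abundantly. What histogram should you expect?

Your staining depends on how much probe ends up folded and labelled. Urea can carbamylate amines, but fresh 2 M urea yields little cyanate in 30 minutes, and dialysis removes it. EGF's three disulfides may not all form correctly, although the glutathione lets them reshuffle. Even if only a fifth were active, 10 nM would exceed a dissociation constant of roughly a few nanomolar. Use a membrane that retains a 7 kDa protein, and couple in buffer free of Tris and imidazole.

The probe is also unlikely to run out. Roughly, 100 µL at 50 nM holds three trillion molecules, against 200 billion receptors on 200,000 cells with a million each. An hour allows substantial binding, while dissociation on ice is slow compared with two prompt, cold washes.

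Expect two peaks on a logarithmic fluorescence axis. About a third of the cells should overlap the stained receptor-negative line, at or slightly above the unstained cells. The other two thirds should form a distinct bright peak with twice the area, roughly ten to a hundred times brighter, depending on the dye and receptor number.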